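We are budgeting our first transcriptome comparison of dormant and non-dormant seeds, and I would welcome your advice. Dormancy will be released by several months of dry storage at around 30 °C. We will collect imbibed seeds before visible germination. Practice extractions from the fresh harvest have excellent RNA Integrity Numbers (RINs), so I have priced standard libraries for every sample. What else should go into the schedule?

Your practice extractions describe only the dormant group. Budget for the afterripened seeds to come in about two units lower, so that 8.5 becomes roughly 6.5, however well they germinate. Neither hours of warm imbibition nor days of cold imbibition can be relied on to restore the score. The evidence covers little genetic or storage variety, so schedule a paired trial extraction when storage ends.

Most importantly, get a quote now for a library method that handles RINs around 6, apply it to both groups, and have the facility agree to that threshold. Reserve troubleshooting for declining dormant controls, inconsistent replicates or scores far below 6. A steady deficit confined to stored seeds probably belongs to the treatment.

Also fund a second incubation, lasting several days at a temperature that prevents germination. A statistical correction cannot cleanly separate RIN from dormancy, whereas another low-RIN group gives you a check. Similar gene counts and dominant transcripts, with only one low-RIN group clustering far away, argue against degradation explaining that separation. Even then, increased respiratory gene expression may represent recovery from storage.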